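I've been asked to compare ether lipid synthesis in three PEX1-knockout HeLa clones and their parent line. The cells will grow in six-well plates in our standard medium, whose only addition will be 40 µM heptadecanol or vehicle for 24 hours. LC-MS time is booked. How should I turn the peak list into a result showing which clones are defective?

The easy choice is a sum of labeled products. That merges head groups, and merging can bury a response if one group moves without the other. With extra palmitate this really happens: beta-oxidation mutants regain ether phosphatidylethanolamine but not ether phosphatidylcholine, and the latter drops in wild type.

That divergence comes with fatty acid supplementation, however, and my cells get only the labeling alcohol. Under these conditions both classes report a synthesis defect, and losing PEX1 should nearly abolish both. Adding them combines measurements that agree.

I'll normalize to class standards and protein, subtract the vehicle background, and sum the labeled ether lipids. Each clone gets one value, expressed as a percentage of the parent.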